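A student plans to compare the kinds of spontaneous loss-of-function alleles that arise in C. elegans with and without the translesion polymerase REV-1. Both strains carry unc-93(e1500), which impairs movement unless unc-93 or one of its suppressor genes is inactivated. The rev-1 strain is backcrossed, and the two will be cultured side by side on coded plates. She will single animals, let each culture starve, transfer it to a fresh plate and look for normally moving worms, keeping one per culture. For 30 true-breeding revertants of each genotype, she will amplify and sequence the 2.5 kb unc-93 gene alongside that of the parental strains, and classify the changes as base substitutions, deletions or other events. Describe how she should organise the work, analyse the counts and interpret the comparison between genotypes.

The screen recovers only disruptive mutations, so it favours deletions over substitutions, many of which are harmless. That filter applies to both genotypes, however. It limits extrapolation to genome-wide proportions, but should not create a difference in the loss-of-function spectrum, which is the stated question.

Starvation and transfer also select, because mobile revertants outgrow their impaired siblings. Distortion would require different kinds of null allele to differ appreciably in fitness, which is unlikely except for rare deletions extending into neighbouring genes. Keeping one revertant per culture prevents repeated counting of descendants, provided that founders are visibly uncoordinated.

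The larger loss comes at amplification. A substantial share of revertants, perhaps roughly half, will carry mutations in sup-9, sup-10 or sup-18 and show only parental unc-93 sequence. Deletions removing a primer site will give no product. The first reduces the informative sample, while discarding the second would undercount deletions.

The comparison is sound for unc-93 alleles. She should establish homozygous lines, confirm that e1500 remains, and call new changes against each parent. Failed amplifications need a control amplicon and flanking primers. Revertants with unchanged unc-93 should be reported separately, never as "other events", and resolved by sequencing the suppressors or supplemented with further cultures. Fisher's exact test can compare classes among identified alleles, with deletion sizes and proportion intervals reported, although only large shifts will be detectable. A higher deletion share in rev-1 is the likeliest result, consistent with unbypassed lesions becoming breaks repaired by end joining. These proportions alone do not establish mutation rates.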